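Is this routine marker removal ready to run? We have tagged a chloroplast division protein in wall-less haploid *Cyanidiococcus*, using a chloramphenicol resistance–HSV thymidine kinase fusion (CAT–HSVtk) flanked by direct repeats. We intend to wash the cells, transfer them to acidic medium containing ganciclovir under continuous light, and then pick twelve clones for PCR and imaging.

One part needs changing. You are treating the customary drug as though its effect came with the marker, whatever the host. Yet even related genera can respond differently, and a treatment that merely slows the unwanted majority lets it crowd out rare recombinants.

In *Cyanidiococcus*, CAT–HSVtk cells keep dividing in ganciclovir, so all twelve clones could well retain the cassette. The drug works in *Galdieria*, and the difference is unexplained.

Replace it with 5-fluoro-2′-deoxyuridine (floxuridine, which is not 5-fluorouracil), at 10 µg/mL without chloramphenicol. Set up treated and untreated flasks of both your strain and wild type, adding twofold dose steps if your background or medium is new to this drug. Choose a dose that kills most marked cells by day 7 and spares wild type. Continue incubating until outgrowth appears, at around day 21. Then pick your twelve, test them with flanking and cassette-specific primers, and confirm that they are chloramphenicol-sensitive.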